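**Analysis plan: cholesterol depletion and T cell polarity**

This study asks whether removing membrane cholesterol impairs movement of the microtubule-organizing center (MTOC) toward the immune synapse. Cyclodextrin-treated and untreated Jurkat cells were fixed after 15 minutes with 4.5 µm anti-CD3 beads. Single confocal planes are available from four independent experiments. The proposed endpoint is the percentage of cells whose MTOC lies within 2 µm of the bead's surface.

The design pairs Jurkat cells with beads they can efficiently engulf, so internal beads could satisfy this endpoint without a surface synapse. We will therefore obtain the primary endpoint on flat stimulatory glass, scoring at least 70 cells per condition for an MTOC both centered and at the surface in xz and yz views. Existing measurements will be reported as proximity, with engulfment stated as a possible cause. Because evidence on uptake is only qualitative, we will quantify it in actin-stained z-stacks and analyze external bead contacts only if it is rare.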